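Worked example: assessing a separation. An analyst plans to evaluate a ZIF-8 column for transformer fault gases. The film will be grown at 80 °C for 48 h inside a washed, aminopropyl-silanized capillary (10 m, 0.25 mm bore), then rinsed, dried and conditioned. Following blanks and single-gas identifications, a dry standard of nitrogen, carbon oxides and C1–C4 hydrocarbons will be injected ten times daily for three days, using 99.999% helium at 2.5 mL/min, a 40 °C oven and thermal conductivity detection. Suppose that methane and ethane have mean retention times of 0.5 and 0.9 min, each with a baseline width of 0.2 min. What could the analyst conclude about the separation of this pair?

The analyst could conclude that methane and ethane are baseline separated under these conditions, with a resolution of 2.0.

Resolution is twice the difference in retention times divided by the sum of the baseline widths:

Rs = 2(0.9 − 0.5)/(0.2 + 0.2) = 2.0.

This exceeds the usual criterion of 1.5. The methane peak runs from about 0.4 to 0.6 min and the ethane peak from about 0.8 to 1.0 min, leaving 0.2 min of baseline between them.

Averaging over three days would be misleading if the coating were wearing away, but there is little here to damage it. ZIF-8 is stable far above 40 °C, the film is grown on an anchoring silane layer, and rinsing and conditioning remove loose material beforehand. Thirty small injections of dry gas in pure helium are very mild service, so it is reasonable to pool the runs. The column separates this pair in about a minute, cleanly enough for each peak to be integrated on its own.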